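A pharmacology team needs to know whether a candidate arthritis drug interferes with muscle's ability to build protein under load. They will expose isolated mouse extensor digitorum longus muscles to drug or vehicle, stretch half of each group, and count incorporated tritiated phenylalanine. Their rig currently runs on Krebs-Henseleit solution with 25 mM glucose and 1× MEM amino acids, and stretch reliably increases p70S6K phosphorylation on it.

Move all four groups into high-glucose DMEM before testing the drug. The reason follows from how the counts are produced.

Stretch activates mTOR signaling, but label enters protein only through translation, which also depends on the medium. Call the synthesis rate S, and define the response as D = S(stretched) − S(resting). The drug's effect is D(drug) − D(vehicle). In supplemented Krebs-Henseleit solution, D(vehicle) can be near zero despite strong phosphorylation. A drug that fully blocks the response would then look just like a harmless one. DMEM supports a rise in synthesis, giving the drug something to inhibit.

To obtain S, note that each nmol of incorporated phenylalanine brings B counts per minute, where B is the medium's cpm per nmol. Over t hours, a milligram of protein accumulates A = S × B × t, so S = A/(B × t).

1. Set muscles to optimal length, roughly 13.5 mN passive tension, in DMEM (25 mM glucose) at 37 °C with 95% O₂/5% CO₂.
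2. Allow 30 minutes with drug or vehicle, and exchange the medium half-hourly throughout.
3. Stretch intermittently by 15% for 90 minutes, keeping controls at optimal length.
4. During the closing 30 minutes, supply 10 µCi/mL ³H-phenylalanine and raise phenylalanine from DMEM's 0.4 mM to 2.7 mM. Reserve some medium to determine B.
5. Give muscles three ice-cold PBS rinses, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times.
6. Dissolve it in 0.15 M NaOH for an hour at 55 °C. Count it and assay protein to get A, then use t = 0.5.

The medium effect rests on limited work from a single laboratory. Begin with vehicle alone, verify that D is positive, and plan animal numbers from its size and scatter. No blot can replace that check.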